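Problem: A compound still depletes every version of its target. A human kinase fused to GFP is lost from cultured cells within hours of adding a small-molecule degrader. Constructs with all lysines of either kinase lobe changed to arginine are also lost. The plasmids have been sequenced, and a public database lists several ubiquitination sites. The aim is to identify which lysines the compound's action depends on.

Possible cause: The lysines may be redundant, but a protective substitution may also be hidden by the others in its lobe. Arginine preserves charge without necessarily preserving folding or nearby modifications, and a heavily altered protein may be removed by another route. Evidence for such masking is limited, so test for it directly.

Remedy: Keep both lobes under consideration. Starting from wild type, mutate the best-supported ubiquitination sites individually and as one small set, with as few changes per lobe as possible. Sites reported in other cell types are usable leads. Do not rely on a lysine-free kinase or add-backs made from it, which carry the same risk.

Measure each construct against wild type before dosing and in vehicle-treated cells. Inspect these values before normalizing to time zero, which conceals a low starting level. Loss of an already faint reporter is weak evidence, while normal brightness does not rule out masking.

If the set resists depletion, test the suspected site against the remaining sites together. If every single fails, try small combinations.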